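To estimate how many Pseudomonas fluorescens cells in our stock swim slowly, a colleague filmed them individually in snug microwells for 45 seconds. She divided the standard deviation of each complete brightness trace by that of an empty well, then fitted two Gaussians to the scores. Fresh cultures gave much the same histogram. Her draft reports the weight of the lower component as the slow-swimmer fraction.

That weight may overcount slow swimmers, however well it replicates. Tightly held cells can alternate between active and quiet periods, so a short movie can misrepresent a capable swimmer. She should recompute her ratio in sliding 5-second windows and inspect each cell's trace. If the pooled windows are bimodal, she should set a threshold where the two weighted Gaussians cross. Only cells that remain below it almost throughout count as persistently slow. Switching cells and time spent slow should be reported separately. If the persistent fraction keeps falling with observation time, it is an upper bound and she should record longer.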